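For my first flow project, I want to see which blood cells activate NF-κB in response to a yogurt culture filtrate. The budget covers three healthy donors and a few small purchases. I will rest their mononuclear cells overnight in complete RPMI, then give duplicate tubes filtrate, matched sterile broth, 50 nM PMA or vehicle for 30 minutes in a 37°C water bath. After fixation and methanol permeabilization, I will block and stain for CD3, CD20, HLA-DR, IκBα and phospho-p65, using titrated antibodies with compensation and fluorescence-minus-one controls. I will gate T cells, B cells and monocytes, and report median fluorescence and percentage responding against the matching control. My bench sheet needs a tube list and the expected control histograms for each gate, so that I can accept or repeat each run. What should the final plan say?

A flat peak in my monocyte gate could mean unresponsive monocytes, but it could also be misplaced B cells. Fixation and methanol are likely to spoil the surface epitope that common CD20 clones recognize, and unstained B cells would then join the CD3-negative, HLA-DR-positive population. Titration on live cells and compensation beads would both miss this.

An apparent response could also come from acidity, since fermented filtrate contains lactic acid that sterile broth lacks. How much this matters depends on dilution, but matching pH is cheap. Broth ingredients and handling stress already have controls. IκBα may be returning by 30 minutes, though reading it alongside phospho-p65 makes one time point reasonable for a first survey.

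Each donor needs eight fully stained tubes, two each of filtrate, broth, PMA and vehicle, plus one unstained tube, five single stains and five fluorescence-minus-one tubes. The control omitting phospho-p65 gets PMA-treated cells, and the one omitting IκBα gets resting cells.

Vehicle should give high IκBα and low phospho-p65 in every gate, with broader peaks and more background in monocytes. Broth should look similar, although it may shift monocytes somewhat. A negative filtrate result means something only in a gate shown to be capable of responding, so I need to know whether one stimulus covers all three. That answer rests only on a small amount of experimental data, since the pathway would not predict it. At 30 minutes, PMA by itself tends to move virtually every T and B cell to lower IκBα and higher phospho-p65, yet leaves monocytes close to vehicle. They need their own control, and LPS should shift both their markers while sparing lymphocytes.

I will therefore add two tubes of 100 ng/mL ultrapure LPS per donor, making ten fully stained tubes, and overlay both stimuli on vehicle in the first run to confirm the pattern. I will also validate CD20 staining on methanol-treated cells and bring filtrate and broth to pH 7.4. Acceptance requires distinct gates, whole-peak T and B shifts with PMA, and a clear monocyte shift with LPS. Failing any of those means a repeat, while PMA's effect on monocytes will not count.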